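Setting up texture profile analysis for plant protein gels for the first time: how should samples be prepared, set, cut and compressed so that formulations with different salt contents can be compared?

Cast all gels in identical tubes at fixed protein content and pH. Start with 15% protein and hydrate overnight in the fridge. Centrifuge briefly to remove air before adding salt, since calcium salts can thicken the slurry enough to trap bubbles. Gently remix, add salt, then readjust the pH, because salt shifts it. Check that salty samples don't settle.

Heat in sealed, lightly oiled 20 mm tubes at 95 °C for 30 minutes, cool in ice water and refrigerate overnight. Bring to room temperature, discard the ends and cut 15 mm lengths using a guide. Record any released water. Compare cut faces across formulations, as voids can lower hardness without the network being weaker.

Compress twice with a wider, oiled plate at 1 mm/s to 30% strain, pausing five seconds between cycles. Pilot your salt extremes first and, if either cracks, lower the strain for all. Test six cylinders from each of three independent batches, and compress spares to 75% for fracture strength.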